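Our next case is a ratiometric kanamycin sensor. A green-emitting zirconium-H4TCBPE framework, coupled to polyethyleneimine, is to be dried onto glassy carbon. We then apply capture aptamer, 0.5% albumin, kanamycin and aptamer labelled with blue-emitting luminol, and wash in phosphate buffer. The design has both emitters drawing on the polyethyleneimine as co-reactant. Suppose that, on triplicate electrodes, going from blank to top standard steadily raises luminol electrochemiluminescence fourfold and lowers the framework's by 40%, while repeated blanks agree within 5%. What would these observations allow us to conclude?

Kanamycin links the labelled aptamer to the capture aptamer, so more analyte leaves more luminol on the washed electrode. Luminol then emits more light while drawing on the polyethyleneimine that the framework also needs, and the two signals should move in opposite directions.

With the emitters so close, we might wonder whether luminol instead dims the framework by resonance energy transfer. That would require luminol to absorb the framework's green emission, but it absorbs in the ultraviolet, so there is essentially no overlap. Any transfer would run from blue-emitting luminol to the framework, tending to brighten it, and so cannot explain its decline.

We can therefore conclude that the sensor gives a concentration-dependent ratiometric response to kanamycin, with the opposing changes expected from competition for the co-reactant. From blank to top standard, the luminol/framework ratio rises by 4/0.6, or about 6.7-fold. Both changes far exceed the 5% variation among blanks, and we can use the ratio to construct a calibration curve over the range tested.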